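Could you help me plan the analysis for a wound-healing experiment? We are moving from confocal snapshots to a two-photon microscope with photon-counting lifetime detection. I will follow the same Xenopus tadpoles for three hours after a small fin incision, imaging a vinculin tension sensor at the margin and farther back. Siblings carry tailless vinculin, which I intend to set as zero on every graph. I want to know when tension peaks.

Run a validation session before assigning that zero, since changing the excitation leaves any effect of truncation in place.

1. Image donor-only, tailless and full-length constructs under identical settings. Expect donor-only to have the longest mean lifetime and tailless the shortest. This is the usual pattern, but two nuclear envelope controls exceed their sensors in mouse embryos, an unexplained exception with little independent confirmation.
2. Confirm that tailless localises like the sensor and stays level across positions and times. If both drift during healing, suspect an artefact.
3. Check that a Rho-kinase inhibitor lowers the sensor's lifetime against vehicle, and test whether stretching changes its mean or variance. Accept tailless as the baseline only if it reads shorter and relaxation narrows the gap.
4. Separate out autofluorescence, which may change around a wound and displace your apparent peak. At each time, fit two exponentials with the instrument response to the full field. Freeze the fast lifetime for local fits, and report the slower one without averaging them.
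5. Plot the sensor's margin-minus-interior difference over time, treating each tadpole as one replicate.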